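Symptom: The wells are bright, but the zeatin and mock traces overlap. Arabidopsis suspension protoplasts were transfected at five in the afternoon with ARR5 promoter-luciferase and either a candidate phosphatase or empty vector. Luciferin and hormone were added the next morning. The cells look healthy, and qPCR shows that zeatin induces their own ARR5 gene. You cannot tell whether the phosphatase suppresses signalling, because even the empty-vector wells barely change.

Likely causes: The overnight wait has raised basal light, probably by letting luciferase accumulate, and this masks induction. Normal qPCR results do not exclude this, and longer luciferin equilibration is unlikely to help. The reporter also responds weakly by itself, apparently because B-type response regulators are scarce.

Remedy: Change both the schedule and the DNA mixture.

1. Transfect at nine in the morning, using 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg phosphatase plasmid or empty vector per 200,000 cells. ARR2 should enlarge the hormone-specific signal roughly tenfold or more. Make four to six replicates.
2. At three, divide each between two wells, add 200 µM D-luciferin and start five-minute readings at 25 °C.
3. At four, add 1 µM trans-zeatin or mock, and record for ten hours.
4. Calculate S as the zeatin area minus the mock area after treatment. Inhibition equals 1 − S(ARR2 plus phosphatase)/S(ARR2).

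Check: ARR2 should now give a clear rise that co-transfected ARR22 blocks. If it remains small, try 0.5–2 µg ARR2 and starts between six and eight hours, since cultures may differ.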